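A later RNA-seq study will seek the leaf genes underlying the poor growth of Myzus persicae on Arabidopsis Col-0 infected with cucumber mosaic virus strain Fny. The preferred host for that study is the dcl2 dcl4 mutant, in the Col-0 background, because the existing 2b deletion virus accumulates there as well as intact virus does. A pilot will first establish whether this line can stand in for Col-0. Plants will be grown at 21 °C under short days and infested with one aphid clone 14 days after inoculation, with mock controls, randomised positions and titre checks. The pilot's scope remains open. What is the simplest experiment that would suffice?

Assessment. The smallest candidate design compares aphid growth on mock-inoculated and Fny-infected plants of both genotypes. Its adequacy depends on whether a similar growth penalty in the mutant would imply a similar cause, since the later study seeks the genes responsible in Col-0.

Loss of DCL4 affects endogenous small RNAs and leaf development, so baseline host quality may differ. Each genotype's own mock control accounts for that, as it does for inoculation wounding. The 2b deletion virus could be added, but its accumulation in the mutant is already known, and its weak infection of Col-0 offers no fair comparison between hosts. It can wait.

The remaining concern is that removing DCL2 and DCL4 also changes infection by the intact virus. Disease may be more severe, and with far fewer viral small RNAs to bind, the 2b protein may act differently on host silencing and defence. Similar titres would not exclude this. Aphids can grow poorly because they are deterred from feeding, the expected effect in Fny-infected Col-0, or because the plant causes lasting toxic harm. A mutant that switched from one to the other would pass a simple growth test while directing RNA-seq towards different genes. What observation would separate these possibilities? Recovery on healthy plants is informative, but an aphid might also recover from mild poisoning once exposure ends. Deterrence means eating less, so ingestion itself has to be measured.

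The pilot will therefore use four groups, Col-0 and dcl2 dcl4, each mock-inoculated or infected with intact Fny, with the plant as the replicate. Nymphs will be weighed before and after five days of feeding, then moved to healthy Col-0 for a second growth interval. Electrical penetration graphs from separate adults will give the time spent ingesting phloem in each group. Relative to the matching mock, reduced ingestion followed by recovery indicates deterrence, while normal or increased ingestion without recovery indicates toxicity. Other combinations remain ambiguous.

The mutant will be accepted only if infection reduces growth with the same pattern of feeding and recovery as in Col-0. Otherwise the RNA-seq should stay in Col-0, since the mutant risks revealing genes for a different phenomenon.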